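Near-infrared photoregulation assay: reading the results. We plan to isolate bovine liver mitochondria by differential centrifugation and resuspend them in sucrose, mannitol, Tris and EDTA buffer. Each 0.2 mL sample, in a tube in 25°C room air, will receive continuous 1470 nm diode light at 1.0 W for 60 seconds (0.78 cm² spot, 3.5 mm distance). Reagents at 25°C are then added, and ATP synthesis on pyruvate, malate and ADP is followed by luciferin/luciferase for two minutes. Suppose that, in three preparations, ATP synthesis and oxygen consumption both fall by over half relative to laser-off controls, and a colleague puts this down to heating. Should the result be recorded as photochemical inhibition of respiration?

Let's start with what absorbs the light. We treat the buffer as inert, but its water absorbs strongly at 1470 nm, at roughly 30 per centimetre. Nearly all the light is therefore absorbed within the first millimetre, and deeper mitochondria receive mostly heat.

We deliver 60 J to about 0.2 g, which needs 0.84 J per degree, giving a rise of about 70°C without losses. Could the tube, air and evaporation rescue us? They would have to remove over three quarters of that energy within the minute to keep us below 40°C, which is implausible. As a rough estimate, we reach 55–75°C, enough to damage membranes and respiratory proteins. Adding 25°C reagents cools the sample but cannot reverse that damage.

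Could residual warmth merely be impairing luciferase? It might contribute, but oxygen consumption also falls, so the mitochondria themselves are probably injured.

We should not record photochemical inhibition, because our colleague's thermal explanation is much the likeliest. We should measure the temperature with a fine probe just outside the beam and reproduce that time course in dark samples, expecting similar inhibition. Only an additional effect in thin, stirred, temperature-controlled samples would support photochemistry.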